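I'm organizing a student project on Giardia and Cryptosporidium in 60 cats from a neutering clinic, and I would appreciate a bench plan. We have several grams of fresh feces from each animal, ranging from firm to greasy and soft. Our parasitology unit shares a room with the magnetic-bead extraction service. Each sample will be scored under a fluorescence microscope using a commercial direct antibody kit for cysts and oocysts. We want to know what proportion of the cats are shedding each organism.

Follow the antibody kit's usual procedure. Cat feces cause a particular difficulty when they are extracted directly on magnetic beads for PCR, because inhibitors can follow the DNA and suppress amplification. A chloroform:methanol wash before lysis can help in that setting. Your readout is microscopy, with no polymerase to inhibit, so that wash has no role here, even for the greasy specimens.

1. Label and refrigerate the samples on arrival, and process them within the kit's storage limits. Have the students wear gloves and coats, since these parasites can infect people.

2. Mix each specimen thoroughly and take the same mass from each. Organisms are unevenly distributed in stool, and consistent sampling keeps results comparable.

3. Suspend or fix the material as the manufacturer directs, and strain out coarse debris. If you use the kit's recommended concentration step, apply it to every sample.

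4. Spread the specified volume in a slide well and let it dry. Include positive and negative control wells in each batch, and change tips between specimens.

5. Add the labeled antibody and any supplied counterstain. Incubate in a dark, humid chamber for the stated time, then rinse gently and mount.

6. Read the controls first, then scan each entire well. With a fluorescein label, Giardia cysts appear as apple-green ovals about 8 to 14 micrometers long. Cryptosporidium oocysts are rounder and about 4 to 6 micrometers across. Require the right size and shape as well as fluorescence, and have an experienced reader check doubtful objects.

7. For each parasite, divide the number of positive cats by the number with readable slides, and give a 95% Wilson confidence interval.

Report these figures as shedding detected in a single specimen. Light or intermittent shedding can be missed, so the proportion infected may be somewhat higher.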